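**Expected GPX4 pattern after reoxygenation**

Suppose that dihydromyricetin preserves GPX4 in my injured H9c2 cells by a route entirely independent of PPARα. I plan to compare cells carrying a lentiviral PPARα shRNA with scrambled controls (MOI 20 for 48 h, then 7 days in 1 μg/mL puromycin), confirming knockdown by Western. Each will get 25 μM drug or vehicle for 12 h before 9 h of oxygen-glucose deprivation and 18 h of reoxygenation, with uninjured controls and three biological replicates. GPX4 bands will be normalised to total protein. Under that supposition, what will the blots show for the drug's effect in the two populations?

A PPARα hairpin lowers PPARα but leaves independent signalling available to the drug. A single hairpin can also silence unintended genes, but to erase protection it would have to substantially suppress a component of the drug's actual route, and nothing here suggests that coincidence. It would mainly be a concern when interpreting a lost effect.

Under your supposition, the blots should show dihydromyricetin preserving GPX4 in both populations. Injured, vehicle-treated cells will have weaker bands than uninjured controls, and drug treatment will bring them back towards the uninjured level. Knockdown might shift baseline GPX4, but the drug's effect relative to each population's own vehicle should be similar, within replicate scatter.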